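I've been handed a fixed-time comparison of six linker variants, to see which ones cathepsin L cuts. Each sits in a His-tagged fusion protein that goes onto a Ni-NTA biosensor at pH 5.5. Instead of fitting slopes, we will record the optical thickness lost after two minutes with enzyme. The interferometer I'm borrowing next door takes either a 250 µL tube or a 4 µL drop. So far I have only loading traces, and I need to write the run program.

My endpoint counts everything that leaves the sensor. At this pH the tag grips weakly, so in a tube even an uncut linker would lose a few percent per minute. In a drop, net leaching essentially stops, probably because released protein rebinds. I'll load equally, wash off the excess for 60 seconds in a tube, wash for 30 seconds in a fresh drop, and replace that drop with enzyme. I expect a level baseline once the transfer settles. The evidence is limited, so I'll confirm that buffer alone stays flat for the full two minutes.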